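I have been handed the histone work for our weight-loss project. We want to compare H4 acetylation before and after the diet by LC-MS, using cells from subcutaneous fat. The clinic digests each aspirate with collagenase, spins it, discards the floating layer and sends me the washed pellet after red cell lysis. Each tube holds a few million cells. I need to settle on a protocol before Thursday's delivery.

The standard move is to isolate nuclei and then extract them with acid. Does anything here argue against it? Material from fat makes me pause, because mature adipocytes can lose half or more of their histone yield that way. They are mostly oil with hardly any cytoplasm, so I would homogenize those whole in 0.33 M sulfuric acid and lift the oil off later.

However, the adipocytes left with the floating layer. My pellet contains stromal, endothelial and immune cells. They have no giant lipid droplet, their nuclei should sediment normally, and they carry cytoplasmic protein that I would like to remove. The ordinary protocol fits.

I will lyse the cells in cold hypotonic buffer containing protease and deacetylase inhibitors, confirm under the microscope that nuclei are free, and pellet them. Then I will extract in 0.2 M sulfuric acid, clear the debris, precipitate with trichloroacetic acid and wash with cold acetone. Both visits will get identical handling, and I will look for the core histone bands on a gel before digestion.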